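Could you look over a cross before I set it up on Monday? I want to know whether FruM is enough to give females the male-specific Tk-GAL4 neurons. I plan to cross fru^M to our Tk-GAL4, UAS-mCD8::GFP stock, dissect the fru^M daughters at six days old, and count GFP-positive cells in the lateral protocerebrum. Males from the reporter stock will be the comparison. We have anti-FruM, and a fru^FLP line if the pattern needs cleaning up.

Put the fru^4-40 deficiency into your reporter stock first, recombining it with any third-chromosome transgenes. Your present cross gives fru^M/+ daughters, in which these neurons are only incompletely specified, so you would underestimate what FruM can do. In fru^M/fru^4-40 females, expect the male number of about five to six per hemibrain. Both genotypes have one FruM-producing copy, and why they differ is unresolved.

1. Make fru^M/fru^4-40 females your test group. Score any fru^M/+ sisters separately.
2. Dissect +/+, +/fru^4-40 and fru^M/fru^4-40 males alongside them, plus females without fru^M. Add fru^F/fru^4-40 males to test necessity.
3. Clean up the pattern with Otd-nls:FLPo and a FLP-dependent reporter. Your fru^FLP line is hypomorphic, so it would change the genotype under test.
4. Identify cells by projections and FruM staining, and record faint ones.
5. Compare counts per hemibrain by ANOVA with Tukey's test, then compare projection volumes after tracing and registration to a standard brain.

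A role for doublesex becomes worth pursuing if females still fall short over the deficiency.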